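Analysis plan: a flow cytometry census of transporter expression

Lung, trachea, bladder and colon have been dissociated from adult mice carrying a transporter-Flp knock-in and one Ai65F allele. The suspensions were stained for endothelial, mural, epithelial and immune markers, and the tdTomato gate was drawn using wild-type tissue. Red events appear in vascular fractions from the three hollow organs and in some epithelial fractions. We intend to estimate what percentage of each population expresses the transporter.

The essential addition is a group of Ai65F mice without the driver. Wild-type tissue measures autofluorescence, but cannot reveal tdTomato made by the reporter alone. Ai65F has its own promoter and can be active without Flp in tracheal, bladder and gut vessels. A cytometer detects that protein just as a microscope does, so we will regard the vascular events as probable background for now.

1. We will run all four organs from reporter-only mice, matching allele copy number, digestion, staining and detector settings. Each organ needs its own control, because lung can be clean while trachea is labeled.

2. We will compare red fractions between genotypes within each cell population. Epithelial signal may require Flp even when vascular signal in the same tube does not.

3. We will exclude shared labeling from the census and state that it also occurred without Flp. Any claim of expression in those cells will require an independent assay, such as in situ hybridization.

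4. We will consider developmental expression only for Flp-dependent signal. Red cells lacking adult transcript could reflect either lineage history or leak.

5. We will measure single-cell transcripts in red and dark cells from every organ. Predictive value is red, transcript-positive cells divided by all red cells. Sensitivity is the same numerator divided by all transcript-positive cells. Counts will be weighted back to their original frequencies if sorting enriches red cells. A cross can capture most expressing cells in one organ and few in another, so dark populations will not automatically be called negative.

6. Where labeling is sparse, we will check expression in intact tissue and try a second reporter. Similarly sparse labeling would implicate the driver.

The vascular background is described only qualitatively, by one laboratory, and its mechanism is unknown. If our matched controls are clean, we will investigate the vascular events as driver-dependent.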